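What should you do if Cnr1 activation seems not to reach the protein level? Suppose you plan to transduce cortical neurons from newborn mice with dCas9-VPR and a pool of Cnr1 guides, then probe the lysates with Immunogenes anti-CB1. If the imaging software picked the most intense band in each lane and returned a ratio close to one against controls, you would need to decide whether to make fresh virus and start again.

Remeasure the blot before replacing the virus. The most intense band with this antibody lies near 33 kDa and shows no clear change on activation. The response appears in a fainter band near 45 kDa, which increases by a factor of about two to five. Because results are not the same in every laboratory, work through these steps on your own material.

1. Check Cnr1 mRNA against the controls. If it has not risen, fix delivery or activation first.
2. Blot serial twofold dilutions of activated and control lysates, for example 40, 20, 10 and 5 µg. For each band and for β-actin, find the range in which signal is proportional to load. Saturation can flatten a real difference, and the two CB1 bands may need different exposures.
3. Override the automatic selection and outline the 45 and 33 kDa bands individually, subtracting background from each. This is the essential correction. Do not widen one outline to cover both, because a threefold rise in a band carrying 20% of the signal would then appear as only 1.4-fold.
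4. Calculate each band's ratio to β-actin in its lane. Divide that ratio by the mean ratio for the same band in control lanes.
5. List the two fold changes under their apparent masses, including an unchanged one. Try the 45 kDa band first as your primary readout, but do not call its value total CB1, which it would overstate.

Then act on what you find. If both bands increase by the same factor, ordinary quantification will do. If neither increases despite higher mRNA, try a different antibody before calling the protein unchanged. If only the 45 kDa band increases, confirm the result with a functional assay or the Cayman anti-CB1 antibody, which detects the rise without the doublet, and carry on with your existing virus once it agrees.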